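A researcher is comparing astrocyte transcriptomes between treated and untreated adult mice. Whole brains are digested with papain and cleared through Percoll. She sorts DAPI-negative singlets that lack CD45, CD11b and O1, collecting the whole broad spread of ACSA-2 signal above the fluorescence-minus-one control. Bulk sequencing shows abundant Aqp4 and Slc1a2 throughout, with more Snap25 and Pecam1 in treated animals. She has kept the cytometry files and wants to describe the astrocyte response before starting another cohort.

**1. Few adult neurons survive digestion. Can she therefore attribute the Snap25 to astrocytes?**

No. Her gate includes ACSA-2-intermediate events, which contribute neuronal as well as endothelial RNA. Her exclusion antibodies target neither source, and a fragment lacking a nucleus can pass as a live singlet. Whether fragments or whole cells carry the neuronal RNA remains unsettled.

**2. How should she sort the next cohort?**

She should retain her exclusions but collect only ACSA-2-high cells, using identical criteria in both groups. To place the boundary, she should gate high and intermediate events separately and compare their distinct forward and side scatter profiles. Both contaminating signals should then be very low. She can verify this by pilot qPCR for Aqp4, Snap25 and Pecam1 on high-only, high-plus-intermediate and unsorted material. Some dim astrocytes may be lost.

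**3. What can she do with the existing data?**

For each mouse, she should divide intermediate events by all collected events. If that fraction tracks treatment or the two markers, the apparent response may reflect sort composition and needs independent validation.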